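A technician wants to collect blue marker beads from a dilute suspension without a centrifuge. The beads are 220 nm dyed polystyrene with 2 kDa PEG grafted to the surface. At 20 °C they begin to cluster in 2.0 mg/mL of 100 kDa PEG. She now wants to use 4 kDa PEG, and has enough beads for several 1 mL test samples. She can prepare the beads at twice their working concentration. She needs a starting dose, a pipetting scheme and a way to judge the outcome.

**Question 1. Roughly where should she expect flocculation to begin?**

She should expect it near 80–100 mg/mL. For beads of this kind, multiply the 100 kDa onset by 40–50 when changing to PEG of 2–8 kDa. Mass and monomer concentrations have the same ratio, so no additional correction for molecular weight is needed.

Hard-sphere or overlap scaling would suggest a few to a few tens of mg/mL, where the beads would probably remain dispersed. Small coils may penetrate the graft, whose soft repulsion may also hide their attraction, but this explanation has not been tested. The multiplier itself has a narrow basis, so it only tells her where to search.

**Question 2. How should she set up the samples?**

She should make a 300 mg/mL stock, because 200 mg/mL mixed with an equal volume of beads would only just reach the estimate. Each tube receives 500 µL of double-strength beads. She then adds 0, 133, 200, 267, 333, 417 or 500 µL of stock, with buffer to make 1 mL. This gives 0, 40, 60, 80, 100, 125 and 150 mg/mL.

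Every tube must contain the working bead concentration, since that also affects onset. She should mix thoroughly and keep the tubes near 20 °C, because heating can change how PEG interacts with the beads.

**Question 3. How does she recognize and confirm the onset?**

She should look for rapid separation and a blue sediment, using the polymer-free tube for comparison. Strings and branched clusters that develop over days are typical of long chains, and she should not wait for them here.

Next she tests smaller steps between the last dispersed tube and the first settled one. If nothing settles, she extends the series upward with a stronger stock or a larger share of stock. Finally, she dilutes a positive sample below onset. The flocs should redisperse if depletion caused them.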